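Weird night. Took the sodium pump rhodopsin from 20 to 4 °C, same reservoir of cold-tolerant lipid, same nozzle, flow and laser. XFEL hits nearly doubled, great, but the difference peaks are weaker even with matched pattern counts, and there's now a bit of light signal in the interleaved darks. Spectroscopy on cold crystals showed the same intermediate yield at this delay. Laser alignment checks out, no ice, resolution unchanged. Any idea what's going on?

My bet is that the colder, stiffer lipid extrudes wider and forms lumps under the X-ray pulses instead of breaking off. At fixed flow, a wider stream puts more crystals in the beam, shades them from the pump, and moves too slowly to clear illuminated material before the dark shot.

Lipids vary, so compare width and speed on video at both temperatures, since 40% wider means half the speed. Keep the X-rays on and average dozens of frames, because offline extrusion misses the lumps.

- If it's wider or lumpy, fit a smaller nozzle or try more sheath gas. Raising flow should clean the darks but won't fix shading.
- If it stalls or looks cloudy, warm it until it runs smoothly and clear, since both spread the excitation.
- If it's unchanged, suspect slower photocycle recovery in stray-lit crystals, and pump less often.

Failing that, return to 20 °C. Take a cold laser-off run first, because a clean reference may rescue tonight's maps.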